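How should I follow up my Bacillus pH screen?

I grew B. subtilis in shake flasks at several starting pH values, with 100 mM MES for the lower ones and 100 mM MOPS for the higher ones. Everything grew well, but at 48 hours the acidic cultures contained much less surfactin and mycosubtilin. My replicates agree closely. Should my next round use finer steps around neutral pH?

Your poor producers are exactly the flasks that contain MES. At 100 mM it can lower lipopeptide output severalfold, so acidity may be blameless. Before narrowing the range, rerun it entirely in 100 mM MOPS, recording pH and tolerating a little extra drift. Mixing the buffers could spread the suppression everywhere. The effect is not established across strains, so add a MES comparison at pH 6.5. Also sample every 12 hours to 72 hours or later, since surfactin can arrive after your current harvest and mycosubtilin can rise and then fall.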